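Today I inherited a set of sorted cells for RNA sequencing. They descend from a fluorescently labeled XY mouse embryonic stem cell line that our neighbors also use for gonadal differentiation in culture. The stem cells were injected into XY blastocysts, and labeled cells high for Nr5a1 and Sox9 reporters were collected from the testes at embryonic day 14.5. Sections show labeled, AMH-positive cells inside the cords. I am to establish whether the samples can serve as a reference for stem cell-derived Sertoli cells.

These cells differentiated inside XY embryos, where the developing testis supplied their signals. That settles my main concern about Sertoli cells of stem cell origin.

The trouble I remember belongs to cultured aggregates. The fetal ovarian somatic cell protocol feminizes even XY cells, and redirecting it takes 20 μM IWR1 from day 4 with BMP4 and FGF9 retained. My samples never encountered those media. Sharing a parental line with the neighbors' cultures does not expose them to that bias, and their position in the cords and their AMH staining support the ordinary reading that they are fetal Sertoli cells. I have no reason to request inhibitor treatment or a new preparation.

I will check RNA integrity, prepare the libraries together and treat each embryo as a biological replicate. After sequencing, I will confirm Amh and Dhh expression and examine germ cell, interstitial and rete markers for sorting contamination. If those routine checks pass, I will use the samples as the reference and label them with their embryonic age and chimeric origin.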